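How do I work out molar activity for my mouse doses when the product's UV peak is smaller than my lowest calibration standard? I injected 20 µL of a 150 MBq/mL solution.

Report it as a lower limit, using your lowest reliably quantified standard as the maximum concentration. Molar activity is then greater than 150 MBq/mL divided by that standard's concentration in nmol/mL, which gives MBq/nmol, numerically the same as GBq/µmol.

For example, your 20 µL contained 3 MBq. If the lowest standard is 1 µM, also injected at 20 µL, it contains 0.02 nmol, so you would report more than 150 GBq/µmol. A 5 MBq mouse dose at that time contains less than 0.033 nmol, or about 1.3 nmol/kg at 25 g. If your own limit keeps target occupancy acceptably low, you're done.

If you need an actual value, avoid extrapolating and try these in order:

- Extend the calibration downward with serial dilutions in your formulation vehicle, keeping signal to noise at 10 or better.
- Inject 100 µL if the loop and peak shape allow, or move to the absorbance maximum, and run the standards the same way.
- Measure the more concentrated product before dilution, since dilution doesn't change molar activity.

Keep the leftover solution, because you can measure the carrier after decay, provided the compound is stable. Record when the 150 MBq/mL was measured and correct to each mouse's injection time, as later animals receive more mass for the same activity.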